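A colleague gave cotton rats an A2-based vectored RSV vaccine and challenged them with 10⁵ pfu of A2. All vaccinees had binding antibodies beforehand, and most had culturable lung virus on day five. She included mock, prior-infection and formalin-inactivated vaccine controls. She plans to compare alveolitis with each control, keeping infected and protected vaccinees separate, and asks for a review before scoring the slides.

Her plan is sound. A matched challenge becomes uninformative when a vaccine protects the lungs of virtually every animal that seroconverts. That calls for a subgroup B challenge combined with marginal vaccination, since extra A2 does little but add inflammation. Here, however, most seropositive animals had live virus in their lungs, so she already has the animals that the safety question requires. She should keep the A2 design, confirm that the formalin-inactivated group shows significantly more alveolitis than both negative controls, and make her comparisons as planned.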